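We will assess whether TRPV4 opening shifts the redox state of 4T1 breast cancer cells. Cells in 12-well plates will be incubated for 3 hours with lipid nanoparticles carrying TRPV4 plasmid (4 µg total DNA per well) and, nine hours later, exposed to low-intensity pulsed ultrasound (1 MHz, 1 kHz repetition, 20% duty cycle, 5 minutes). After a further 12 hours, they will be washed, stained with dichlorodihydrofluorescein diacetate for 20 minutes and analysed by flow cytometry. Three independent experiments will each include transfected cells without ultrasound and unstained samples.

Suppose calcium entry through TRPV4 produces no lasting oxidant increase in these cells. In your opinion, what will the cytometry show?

Only one group is sonicated, so oxidants generated by ultrasound itself could be mistaken for a TRPV4 effect. However, the dye is added 12 hours later, after washing, when any cavitation radicals and warming will be long gone. A signal would require lasting cell stress, which is unlikely after five minutes of low-intensity pulses, amounting to one minute of actual sonication, with no added microbubbles. Any stress from transfection is shared by both groups.

With no lasting contribution from TRPV4 either, I expect largely overlapping fluorescence histograms. Both stained groups should lie above the unstained samples because of basal dye oxidation, with no consistent increase after ultrasound across the three experiments.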